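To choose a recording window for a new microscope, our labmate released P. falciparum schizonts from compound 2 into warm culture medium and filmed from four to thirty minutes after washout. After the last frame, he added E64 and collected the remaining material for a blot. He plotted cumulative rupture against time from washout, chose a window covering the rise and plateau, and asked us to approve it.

His window is sound. E64 can stretch egress timing when it is present while the parasites are being timed, roughly doubling the wait for vacuole rupture and poration. That effect varies between labs and should be checked with and without the drug by anyone filming in it. He added it after recording had ended, so it could not have influenced any event on his plot. He should adopt the window as proposed, keeping the arrest duration, temperature and filming start the same in later sessions.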